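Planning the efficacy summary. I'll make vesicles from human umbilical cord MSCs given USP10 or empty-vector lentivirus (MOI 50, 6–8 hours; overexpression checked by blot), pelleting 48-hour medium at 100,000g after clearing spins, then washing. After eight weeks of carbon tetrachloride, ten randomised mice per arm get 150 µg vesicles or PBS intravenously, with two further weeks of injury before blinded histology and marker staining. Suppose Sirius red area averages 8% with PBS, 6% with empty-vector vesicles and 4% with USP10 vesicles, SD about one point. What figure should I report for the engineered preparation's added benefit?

I need the comparator that isolates the engineering. Going from PBS to USP10 vesicles takes Sirius red area from 8% to 4%, but empty-vector vesicles already achieve half of that. The added benefit has to come from comparing the two vesicle arms.

I do wonder whether USP10 overexpression changes the vesicle surface, so that more reaches the liver or enters macrophages. That could account for some, or even all, of the difference. But would it change the figure? Better delivery would still be a benefit of the engineered preparation at the same 150 µg dose. It would matter only if I claimed that transferred USP10 protein caused the improvement, which an efficacy summary needn't do.

I also consider leftover lentivirus, since it would pellet at 100,000g with the vesicles. The inoculum comes off after 6–8 hours, the vector doesn't replicate, and residual particles lose infectivity at 37 °C. To explain two points of collagen area, the remnant would have to transduce a meaningful share of the relevant liver cells, which seems unlikely. Nonspecific effects of virus exposure are shared by the empty-vector arm.

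That leaves precision. With an SD of one point and ten mice per arm, I get a standard error for the difference of about 0.45 points, and a 95% margin of about 0.94.

I would report an added benefit of 2 percentage points of Sirius red area over empty-vector vesicles, from 6% to 4%, with a 95% confidence interval of about 1.1 to 2.9 points. That is a relative reduction of about one third at equal vesicle dose. I would list the 4-point, or 50%, reduction against PBS separately as the preparation's total effect.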